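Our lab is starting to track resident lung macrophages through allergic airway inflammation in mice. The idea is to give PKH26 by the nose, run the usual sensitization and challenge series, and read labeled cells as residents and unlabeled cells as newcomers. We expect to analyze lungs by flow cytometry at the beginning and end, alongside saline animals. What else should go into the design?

Your most informative control is a labeled, allergen-exposed group sampled during the challenges. Dendritic cells can turn dye-positive just then, even though granulocytes, monocytes, saline animals and both ends of the experiment look clean. Evidence on timing is sparse, so sample three or four mice early and again late, with saline and no-dye exposed controls. Gate dendritic cells apart using CD64 and MerTK. If they label, dye alone cannot establish residency. Also measure initial labeling in both macrophage compartments, because interstitial signal can be normal and some residents start unlabeled.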